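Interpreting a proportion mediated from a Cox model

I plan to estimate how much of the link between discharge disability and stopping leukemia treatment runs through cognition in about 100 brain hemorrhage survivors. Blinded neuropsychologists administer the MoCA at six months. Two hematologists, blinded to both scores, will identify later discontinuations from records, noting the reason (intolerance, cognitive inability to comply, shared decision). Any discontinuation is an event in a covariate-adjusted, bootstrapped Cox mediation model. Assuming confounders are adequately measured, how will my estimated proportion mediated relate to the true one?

One of your recorded reasons, cognitive inability to comply, sounds like the mediator itself, which raises the question of circularity. That would be a problem if the MoCA score determined whether someone counted as having an event. Here it doesn't. The score is measured first, the adjudicators cannot see it, and every discontinuation counts whatever its reason. You could erase the reason labels and get exactly the same estimate. When a patient really stops treatment because they can no longer manage it cognitively, that is the pathway you set out to measure, and excluding such events would understate it.

With confounding controlled and a suitably specified model, your estimate should therefore approximate the true proportion mediated through six-month MoCA, with no inflation from the outcome definition. It will be imprecise, because it is a ratio of two effects estimated in about 100 people, and could miss by tens of percentage points either way. Report it with its bootstrap interval, alongside the indirect and total hazard ratios.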